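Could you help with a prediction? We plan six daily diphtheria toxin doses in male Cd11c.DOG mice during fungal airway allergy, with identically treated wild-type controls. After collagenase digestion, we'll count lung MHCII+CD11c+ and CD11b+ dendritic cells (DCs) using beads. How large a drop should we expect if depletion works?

Each of those gates holds several cell types, and pooling shrinks any change confined to some of them. Psychologists meet this when a practised key sequence is replaced: averaging the whole block probably understates the initial slowing, because people soon adapt.

Your conventional DC loss is like that initial slowing, except that it is actively counterbalanced. CD64+ inflammatory DCs rise above control numbers in this model. Expect little or no drop in either gate, even when depletion succeeds.

Add XCR1, Mgl2, CD64 and CD26. Count CD26-low CD64+ inflammatory DCs separately, setting boundaries on inflamed controls because some express Mgl2 weakly. Then judge success by how far absolute XCR1+ cDC1 and Mgl2+ cDC2 numbers fall below those in your wild types.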